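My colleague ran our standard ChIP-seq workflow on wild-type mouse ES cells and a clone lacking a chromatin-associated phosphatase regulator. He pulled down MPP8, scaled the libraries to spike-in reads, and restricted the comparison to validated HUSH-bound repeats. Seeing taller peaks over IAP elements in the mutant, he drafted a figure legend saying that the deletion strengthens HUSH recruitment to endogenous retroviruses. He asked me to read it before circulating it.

The legend claims more than he measured. IAP elements are bound by TRIM28, whose complexes can carry MPP8 independently of HUSH, so taller peaks are compatible with HUSH loss even at validated targets. He should profile the defining subunit, TASOR, in both genotypes, then compare log2(mutant/wild type) for the two proteins separately at TRIM28-positive and TRIM28-negative repeats. Stronger recruitment requires a TASOR gain. A TASOR drop would reverse his conclusion. Meanwhile, the legend should state that MPP8 binding increased and that HUSH occupancy at these elements is undetermined.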